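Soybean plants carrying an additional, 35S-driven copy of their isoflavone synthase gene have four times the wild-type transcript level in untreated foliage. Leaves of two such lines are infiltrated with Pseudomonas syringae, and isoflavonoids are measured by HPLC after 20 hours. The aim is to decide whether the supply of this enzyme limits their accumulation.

Total transcript comprises native N plus transgenic T, so the advantage is 1 + T/N if native expression matches across genotypes. Initially, T/N is three. Infection can enlarge N, pushing the advantage towards one, while T may shrink, persist or increase. Reports on 35S conflict, and the cause is unknown, so the new ratio requires measurement.

Accordingly, divide the 20-hour tissue between HPLC and assays of total synthase transcript and protein, including mocks and infection-stable references. Compute infected transgenic over infected wild type. Unchanged isoflavonoids argue against enzyme limitation only if protein remained elevated.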